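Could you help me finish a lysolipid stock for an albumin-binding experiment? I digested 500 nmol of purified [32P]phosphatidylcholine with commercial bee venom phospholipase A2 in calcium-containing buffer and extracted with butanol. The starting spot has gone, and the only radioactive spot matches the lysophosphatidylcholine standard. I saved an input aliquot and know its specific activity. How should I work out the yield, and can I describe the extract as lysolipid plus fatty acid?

Count a measured portion of the extract, scale to the full volume, and divide by the starting lipid's decay-corrected specific activity. That gives the nanomoles of lysophosphatidylcholine recovered. Divide by 500 nmol for the fractional yield.

A single radioactive spot can mislead when this enzyme is used on phosphatidic acid. The product there, lysophosphatidic acid, has an exposed phosphate monoester, which contaminating phosphatase can remove to leave unlabelled monoglyceride. You started with phosphatidylcholine. Its phosphate is a diester both before and after digestion, so it is not a substrate for that monoesterase reaction, and you can read your plate in the ordinary way.

Record the digestion as complete and describe the extract as lysophosphatidylcholine plus fatty acid. The two are formed in equal molar amounts, although their extraction recoveries may differ. Dry the stock and redissolve it at the concentration you need, using the measured recovery. Since fatty acid also binds albumin, remove it by your usual preparative TLC if you want binding values for the lysolipid alone.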